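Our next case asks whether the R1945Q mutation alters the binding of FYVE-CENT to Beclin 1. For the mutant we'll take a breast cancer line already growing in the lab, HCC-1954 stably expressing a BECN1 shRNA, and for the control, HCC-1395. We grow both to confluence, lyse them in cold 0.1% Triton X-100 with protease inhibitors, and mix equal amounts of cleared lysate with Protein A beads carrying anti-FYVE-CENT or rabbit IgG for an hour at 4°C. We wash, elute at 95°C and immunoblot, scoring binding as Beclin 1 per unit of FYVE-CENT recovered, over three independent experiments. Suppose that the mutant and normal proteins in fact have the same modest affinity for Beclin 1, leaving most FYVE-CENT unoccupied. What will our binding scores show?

Our scores will be lower for the mutant, making R1945Q appear to weaken binding even though it does not.

The reason is that our mutant line expresses an shRNA against BECN1, the gene encoding Beclin 1. We might tolerate a small difference in abundance between lines, but here we have deliberately depleted the partner in just one of them. When most FYVE-CENT is unoccupied, the fraction bound is roughly proportional to the free Beclin 1 concentration. If the knockdown leaves, say, a fifth of the control level, we expect roughly a fifth of the score, possibly close to the IgG background.

Dividing by recovered FYVE-CENT corrects only for the bait, and using equal amounts of lysate does not restore the missing partner. All three experiments will repeat the same bias, although input blots would reveal the depletion.

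We should use HCC-1954 without the shRNA and check Beclin 1 in the inputs. Better still, we can express normal and R1945Q FYVE-CENT in one cell line, so that both meet the same supply of Beclin 1.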